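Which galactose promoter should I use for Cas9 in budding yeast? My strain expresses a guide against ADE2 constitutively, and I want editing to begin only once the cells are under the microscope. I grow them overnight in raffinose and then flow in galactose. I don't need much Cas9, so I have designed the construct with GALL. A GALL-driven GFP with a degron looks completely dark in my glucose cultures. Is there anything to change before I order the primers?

**Best answer:** Swap in full-length GAL1, integrated once. GALL gives around fifty times less protein when induced, but it is the leakier of the two in raffinose. Gal80 needs two adjacent Gal4 sites to repress completely, and GALL is missing one of them, which probably accounts for it.

Your dark cells are misleading for two reasons. Glucose brings in Mig1 repression that your overnight culture won't have, and the degron destroys the little GFP that leak produces.

Redo the test with verified single copies of each promoter driving stable GFP, at steady state in raffinose. Subtract reporter-free cells grown in matching medium, then divide by the similarly corrected signal from fully induced GAL1. Choose on that number, and save the degron version for checking response speed.

Even invisible expression can cause permanent edits. Keep the Cas9 strain on glucose, and plate samples onto glucose after the raffinose overnight and from an uninduced control at the experiment's end. Count red colonies. If there are too many, shorten the raffinose growth or add a second control over Cas9 activity.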